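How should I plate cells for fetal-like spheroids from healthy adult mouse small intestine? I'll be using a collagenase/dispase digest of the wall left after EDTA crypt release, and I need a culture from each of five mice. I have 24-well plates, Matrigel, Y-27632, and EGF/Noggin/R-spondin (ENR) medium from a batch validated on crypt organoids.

Best answer: People usually fret about weak growth factors, but your batch is already validated.

The open choice is what enzyme-released cells meet first, a surface or an enclosing matrix. Cells enclosed straight away can fail to begin growing, perhaps because it takes spreading to stir them from rest. If you copy the crypt routine and mix this pellet into gel, expect only one or two of your five mice to deliver, with the others looking like poor donors. An underlay beneath that mixture doesn't supply the missing step.

Let the cells stick to set gel before you cover them, and most or all mice should work. Set 150–200 µL Matrigel per well at 37°C. Spread the washed pellet over it in about 250 µL liquid ENR and incubate for one hour. Gently take off the medium and anything unattached, add 100–150 µL Matrigel, and let it set. Feed with 500 µL ENR containing 10 µM Y-27632, switch to basal medium after 48 hours, and look for clear cysts at about six days.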